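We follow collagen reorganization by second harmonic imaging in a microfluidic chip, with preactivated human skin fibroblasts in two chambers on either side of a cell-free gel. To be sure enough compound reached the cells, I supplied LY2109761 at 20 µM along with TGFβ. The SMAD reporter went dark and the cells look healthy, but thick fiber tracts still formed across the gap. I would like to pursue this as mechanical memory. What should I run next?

Tracts form whenever cells pull and bundle collagen, and your microscope records them whatever prompted the pulling. At around 20 µM, LY2109761 can be that prompt, acting through MEK–ERK in living cells with SMAD switched off. Near 2 µM it typically suppresses remodeling, so lower the dose before pursuing memory.

Run chips at 0.25, 0.74, 2.2, 6.7 and 20 µM, or at 2 and 5 µM if chips are scarce. Pretreat for 90 minutes and keep DMSO constant, no higher than 0.2%. Include vehicle, TGFβ alone and, crucially, 20 µM drug without TGFβ. For each dose, compute (TGFβ signal − cotreated signal)/(TGFβ signal − vehicle signal), and plot the unfitted values.

If tracts fade at low doses and appear with the high dose alone, the compound is producing them. Check phospho-ERK against total ERK, and adopt the lowest effective, nontoxic dose that silences SMAD without raising that ratio. MEK blockade alone cannot settle this, because it also stops TGFβ-driven remodeling.

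These doses rest on one culture system, and delivery in a chip may shift them.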